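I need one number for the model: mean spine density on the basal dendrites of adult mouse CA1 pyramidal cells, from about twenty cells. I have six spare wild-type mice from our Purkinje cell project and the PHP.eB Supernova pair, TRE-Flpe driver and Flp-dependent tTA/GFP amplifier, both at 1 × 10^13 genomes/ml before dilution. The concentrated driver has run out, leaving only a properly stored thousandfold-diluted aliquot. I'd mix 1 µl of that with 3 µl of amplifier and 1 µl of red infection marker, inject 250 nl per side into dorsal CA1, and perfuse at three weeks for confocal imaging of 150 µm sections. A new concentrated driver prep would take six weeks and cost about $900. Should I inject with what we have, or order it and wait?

Your spine count depends on thin protrusions being bright enough to see against clear surroundings. Dim filling would look like low spine density, and overlapping labelled dendrites would obscure the count, so the question is whether a dilute driver makes cells dimmer or just rarer.

In Supernova it should mainly make them rarer. Leaky Flpe expression switches on the amplifier in an occasional cell, and tTA feedback then drives GFP up. Brightness rests largely on the amplifier, which remains at 6 × 10^12 genomes/ml in your mix. Concentrated driver would recruit more cells and risk crowding the basal dendrites, so you would probably dilute a new prep anyway.

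Could you get too few cells? Your driver ends up at 2 × 10^9 genomes/ml, or 500,000 genomes per injection. I can't turn that into a cell count, and Purkinje cell efficiency need not carry over to CA1, but you need only about two usable cells from each of twelve hippocampi. Proper storage gives me no reason to suspect a dead aliquot. The strain dependence of PHP.eB concerns crossing the blood-brain barrier, which direct injection bypasses. Three weeks is a normal expression time, and 150 µm sections should contain plenty of intact basal segments. The red marker will show where you injected, although it says nothing about driver activity.

Confocal imaging will miss some spines pointing along the optical axis, so your number may run somewhat low, but fresh virus would not change that.

Inject with what you have. I'm about 85% confident it will give you twenty well-filled cells. Do two mice first and look at three weeks before injecting the other four, which preserves animals if the labelling density needs adjusting and still finishes by about the time a new prep would arrive.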